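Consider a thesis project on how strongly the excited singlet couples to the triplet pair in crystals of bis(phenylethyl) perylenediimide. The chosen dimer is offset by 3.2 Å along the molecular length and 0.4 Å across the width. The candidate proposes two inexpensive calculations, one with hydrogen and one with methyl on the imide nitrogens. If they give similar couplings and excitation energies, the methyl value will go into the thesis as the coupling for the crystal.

Two simplified models can agree because they share an error. In this perylenediimide packing, hydrogen and methyl caps both yield a singlet fission coupling about 40% below that of the phenylethyl compound, while excitation energies remain nearly constant. The probable reason, though it is not proven, is that both caps remove contacts between side-chain hydrogens and the neighbouring π core.

One more carbon makes most of the difference. An ethyl group on each imide nitrogen, oriented like the chain in the crystal, brings the coupling to within about a tenth of the full value.

The size and direction of the cap's effect depend on packing. At a lengthwise offset near 2.7 Å with the same sideways offset, ethyl gives about a quarter less coupling than hydrogen. For any new packing, therefore, calculate capped and untrimmed dimers with the same slips, spacing and level of theory, and extend the cap until their couplings agree as closely as the question demands.

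For the thesis dimer, the candidate should replace the two proposed calculations with one that retains at least ethyl.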